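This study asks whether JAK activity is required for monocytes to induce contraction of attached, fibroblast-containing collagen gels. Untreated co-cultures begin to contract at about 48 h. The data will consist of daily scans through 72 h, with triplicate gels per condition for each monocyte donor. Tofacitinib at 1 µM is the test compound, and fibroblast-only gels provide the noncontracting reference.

The primary contrast will be vehicle versus tofacitinib first added at 24 h, without a medium change. Addition at 0 h will be secondary, and the two schedules will never be pooled. Dosing at casting can spare contraction that delayed dosing largely abolishes, so it cannot exclude a role for JAK. The inhibition control, 5 µM SB-505124, will be given at 0 h because TGF-β receptor blockade can lose its effect when postponed.

The outcome is 100 × (uncontracted area − 72 h area) / uncontracted area. Triplicates will be averaged, and arms will be compared with matched vehicle within donors. Runs in which vehicle gels start contracting before the delayed dose will be flagged.

An exploratory arm will receive both doses. Inhibition there would favor fading drug activity as the reason for any early failure, while continued contraction despite an effective delayed dose would implicate early exposure.

A negative finding will require confirmed phospho-STAT3 suppression in parallel gels. Because support for 24 h is limited, such a finding will also prompt tests of other addition times.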